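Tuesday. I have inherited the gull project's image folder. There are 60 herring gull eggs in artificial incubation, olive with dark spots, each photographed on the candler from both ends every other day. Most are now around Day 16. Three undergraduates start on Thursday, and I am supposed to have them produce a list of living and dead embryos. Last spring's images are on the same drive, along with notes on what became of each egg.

Most people would hand over a chicken chart and say that veins mean life and a blood ring means death. But I cannot count on either showing in a photograph taken through olive pigment and spots. Beginners would find no veins and write off healthy embryos.

I need a coarser feature, and the edge of the air cell is the best candidate. It remains crisp while the embryo lives and loses definition as dead contents break down.

First I will pull age-matched examples of known status from last spring. The eggs that hatched will tell me from which day the edge is dependable. In crested ibis it sharpens at roughly Days 7–12, but I should not assume gulls match. Any blur before my cutoff stays inconclusive.

Then comes the instruction that matters most: "Find the bright space at the blunt end. A sharp, smooth edge means ALIVE. A smeared edge or vague hollow means NOT ALIVE. A bad photograph is UNREADABLE. Do not mark an egg down for lacking veins."

If they hesitate, they can open the pointed-end view, where an evenly dark shadow with a clear outline favors life. A merely big shadow will not do, as rotting yolk makes one too. Infertile eggs will also lack a crisp air cell, so I will separate them by checking whether a growing, well-outlined shadow ever appeared early on.

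How far can I trust this? It rests on one species at one site, and the edge is unproven by itself. Thursday will therefore be a blind pilot on old images outside my examples. I want each student's fraction of living embryos called alive and dead ones called dead, plus kappa between students. Overall accuracy would flatter anyone who always says alive. I will compare cues by logistic regression on true status, accounting for student and repeated photographs.

Nothing gets discarded until an experienced candler has checked for stalled growth, a shifting shadow, and fluid entering the air-cell area when gently tilted.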